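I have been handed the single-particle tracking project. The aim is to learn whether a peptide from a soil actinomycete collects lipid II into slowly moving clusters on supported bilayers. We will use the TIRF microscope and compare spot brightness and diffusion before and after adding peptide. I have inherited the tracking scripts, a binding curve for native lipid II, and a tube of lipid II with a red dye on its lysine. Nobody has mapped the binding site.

My tracks will report only on molecules that carry dye, so I first need to know whether those molecules can join a cluster. If this peptide uses the pentapeptide stem, a dye on the lysine could prevent binding or assembly. I would then record free diffusion and wrongly call the peptide a non-clusterer. A more sensitive microscope cannot fix that. Nor would a micelle model or a flexible lysine side chain reassure me, since neither rules out stem engagement in a membrane.

I will therefore click an alkyne version of our dye onto lipid II bearing an azide at the far tip of its tail, purify the product and quantify it by phosphate assay. That keeps the whole headgroup native. Running the old probe alongside will show whether position matters here, which is worth checking because the evidence for this effect is limited.

The new label could itself disturb a peptide that contacts the tail. I will compare its binding with our native curve, then look for assemblies by atomic force microscopy with 1 mol% native lipid II, using lipid II-free bilayers as controls.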